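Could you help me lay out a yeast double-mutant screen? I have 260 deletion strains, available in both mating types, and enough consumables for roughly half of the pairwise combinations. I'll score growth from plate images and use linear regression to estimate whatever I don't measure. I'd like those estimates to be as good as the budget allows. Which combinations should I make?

Plan to cross 78 randomly chosen genes, 30% of your set, against everything. Scattering pairs is tempting, but in computer-masked yeast data it falls behind such a panel once half are missing. Not every lab sees this, so check first. In a dense map resembling yours, hide pairs lacking a member of a random 30% panel. In another copy, hide equally many randomly. Run your regression, correlate predictions with hidden scores, and repeat about 30 times. Keep the panel if it reliably leads, scatter if it trails, and otherwise choose the cheaper.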